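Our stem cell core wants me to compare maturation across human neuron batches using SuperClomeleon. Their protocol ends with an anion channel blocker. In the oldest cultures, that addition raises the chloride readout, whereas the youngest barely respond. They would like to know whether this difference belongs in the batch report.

First I'll repeat the addition with external chloride cut to roughly 8 mM using gluconate. Losing the rise would support influx, while keeping it would suggest acidification or optical interference. Then I'll measure the blocker's voltage effect and chloride reversal with gramicidin patches.

Calling this pH outright would overlook that blockers can depolarize neurons, bringing chloride in by other channels. That requires voltage positive to reversal, which young, chloride-rich cells may never reach. This explanation is still tentative, so I'll also see whether clamping voltage prevents the rise.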